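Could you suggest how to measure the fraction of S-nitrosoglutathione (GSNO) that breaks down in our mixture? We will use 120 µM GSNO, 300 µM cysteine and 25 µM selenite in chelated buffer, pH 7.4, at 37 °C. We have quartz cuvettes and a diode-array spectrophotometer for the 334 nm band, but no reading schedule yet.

You will be watching a weak signal in a sample whose other ingredients are changing, and their optical changes will look like your compound's. Brain slice imagers face something similar: recordings from a normally stable voltage indicator fade, possibly because the tissue's own glow does.

Your background goes upward. Selenite and cysteine yield absorbing products, so waiting for a steady value will understate breakdown, perhaps by half. Expect GSNO to be gone in around five minutes or less, followed by a rise to a plateau, even with A500 subtracted.

Scan GSNO alone, add selenite and then cysteine, and scan at least every 30 seconds for 30 minutes. Report the fractional fall in A334 − A500 at its minimum as a lower bound, with its time, and verify that the band itself has vanished.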